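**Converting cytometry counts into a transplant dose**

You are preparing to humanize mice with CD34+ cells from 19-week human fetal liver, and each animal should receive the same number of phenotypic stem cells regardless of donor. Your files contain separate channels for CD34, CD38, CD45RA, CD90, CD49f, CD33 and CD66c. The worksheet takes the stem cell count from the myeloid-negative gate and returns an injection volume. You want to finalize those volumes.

Recount before dosing. Both CD66c and CD33 are widespread on fetal liver CD34+ cells, so the myeloid exclusion may hide stem cells that you will nevertheless inject.

For each donor, count live CD34+CD38−CD45RA−CD90+CD49f+ singlets with and without that exclusion. The fraction missed is one minus the restricted count divided by the unrestricted count. Unless it is negligible, calculate volumes from the unrestricted concentration. Missing half would double the intended dose.

Whether the CD66c-positive cells engraft remains unestablished. To find out, transplant sorted positive and negative fractions separately.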